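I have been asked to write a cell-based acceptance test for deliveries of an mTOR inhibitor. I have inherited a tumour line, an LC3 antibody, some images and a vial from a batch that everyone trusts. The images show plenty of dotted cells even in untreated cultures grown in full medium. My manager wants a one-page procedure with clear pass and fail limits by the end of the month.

My instinct is to write "LC3 must exceed vehicle", but those untreated images stop me. They suggest high basal flux. If the drug speeds autophagosome disposal more than production, a good delivery will leave fewer dots and a fainter band, and my rule would fail it.

I cannot assume a decrease either, since the evidence for that is limited to one line at a high dose. So the trusted vial comes first. I will run it independently three times at our dose and time, with fixed medium and subconfluent density, and let its ratios to vehicle define both direction and limits.

Each run needs vehicle, drug, chloroquine and the combination. I will score 200 cells per condition for more than 20 puncta, and blot LC3-II against actin.

If the reference goes down, a delivery must go down comparably, lose phospho-S6 without chloroquine, and show no fall with chloroquine present. Flat or rising LC3 would then mean quarantine and retesting. I must also track viability, because losing cells could imitate clearance.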